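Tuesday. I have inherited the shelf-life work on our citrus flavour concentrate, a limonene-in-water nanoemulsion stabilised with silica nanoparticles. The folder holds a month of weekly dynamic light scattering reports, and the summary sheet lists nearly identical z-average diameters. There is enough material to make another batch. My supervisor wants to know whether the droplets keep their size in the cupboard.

Limonene dissolves slightly in water, so it could be ripening behind those flat averages. That warning comes from a few copolymer-stabilised emulsions, so I must check whether it holds for silica. First I'll see whether the archived polydispersities rose. Then I'll follow a new batch, fresh and weekly, by analytical centrifugation, which sorts droplets by size before detecting them. I'll overlay the volume-weighted cumulative distributions and compare changes in mean and standard deviation with replicate scatter. Width gets my closest attention, along with any coarse tail or second population. Until then, coarsening is undetermined.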